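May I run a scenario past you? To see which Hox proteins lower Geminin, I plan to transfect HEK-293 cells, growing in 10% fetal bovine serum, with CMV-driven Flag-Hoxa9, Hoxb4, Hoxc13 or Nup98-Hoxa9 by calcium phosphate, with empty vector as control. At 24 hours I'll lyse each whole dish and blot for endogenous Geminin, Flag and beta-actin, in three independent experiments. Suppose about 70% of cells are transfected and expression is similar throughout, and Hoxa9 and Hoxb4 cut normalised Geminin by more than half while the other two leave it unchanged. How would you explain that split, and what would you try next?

A whole-dish blot averages transfected and untransfected cells. With 70% transfected, losing more than half the total Geminin means losing upwards of roughly 70% in the cells that took up plasmid, so this is a strong effect.

Geminin is low in G1 and accumulates from S phase to mitosis, so could you just be shifting the cycle? Most transfected cells would have to collect in G1 within 24 hours, including the time needed to express the protein. That is unlikely in serum-fed 293 cells, whose adenoviral E1A weakens the G1 checkpoint. General transfection stress is shared with the empty vector and the two inactive constructs, so it doesn't explain the split either.

With expression matched, I would read this as a real difference between the proteins. My leading hypothesis is that Hoxa9 and Hoxb4 recruit Geminin to a ubiquitin ligase, such as Roc1–Ddb1–Cul4a, while the other two cannot assemble a productive complex. Nup98-Hoxa9 is informative because it retains the homeodomain but replaces the Hoxa9 N-terminus, suggesting that the missing region is needed or that Nup98 interferes.

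Next I would test for degradation with MG132 and a cycloheximide chase, and measure Geminin mRNA to check for transcriptional repression. Then I would compare all four proteins for co-immunoprecipitation with Geminin and Cul4a, and use an N-terminally truncated Hoxa9 to find out why the fusion is inactive.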